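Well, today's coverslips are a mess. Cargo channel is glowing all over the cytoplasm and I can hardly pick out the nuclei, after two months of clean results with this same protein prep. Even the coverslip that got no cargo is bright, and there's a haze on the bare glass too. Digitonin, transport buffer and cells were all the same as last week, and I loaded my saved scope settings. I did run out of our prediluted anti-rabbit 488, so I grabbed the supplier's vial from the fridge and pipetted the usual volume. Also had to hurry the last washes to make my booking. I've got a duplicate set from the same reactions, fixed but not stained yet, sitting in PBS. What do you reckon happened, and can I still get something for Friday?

Almost certainly you used far too much secondary, and Friday looks quite achievable. Your usual volume was meant for the prediluted stock, so taking it from the supplier's vial overdosed the antibody, and the hurried washes left more behind. The bright no-cargo coverslip and hazy glass both point to staining, so your unstained duplicates should be fine.

First find out how the prediluted stock was made, then work out your usual final dilution. If nobody knows, a typical 2 mg/mL secondary works at 1:500 to 1:1,000, or 2 to 4 µg/mL. Check the concentration on the vial.

If you can spare them, stain one positive and the no-cargo duplicate first, keeping the rest in PBS at 4°C:

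- Permeabilize, block and apply the primary as you normally do.
- Spin the secondary for about five minutes at top speed in a microfuge to pellet aggregates, then dilute from the top into blocking buffer.
- Incubate for your usual time, typically 45 to 60 minutes in the dark, without letting the coverslips dry.
- Give them at least three full five-minute washes after each antibody.

At your saved settings, you should see bright nuclei on the positive, with dark glass and a dim no-cargo control. If so, stain the rest identically. If you only have time for one round, do them all together at the corrected dilution, and book the microscope now with room for the washes.

Should the background persist, try secondary alone on spare fixed cells with fresh blocking buffer. If that is bright, dilute further or borrow another vial. If it is dark, suspect the primary or the old block.

As a backup, you can float today's coverslips off in PBS and wash them overnight at 4°C in PBS with 0.1% Tween 20. That may recover a qualitative picture, but I wouldn't quantify it. When you make the next prediluted tube, write the recipe on the box.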